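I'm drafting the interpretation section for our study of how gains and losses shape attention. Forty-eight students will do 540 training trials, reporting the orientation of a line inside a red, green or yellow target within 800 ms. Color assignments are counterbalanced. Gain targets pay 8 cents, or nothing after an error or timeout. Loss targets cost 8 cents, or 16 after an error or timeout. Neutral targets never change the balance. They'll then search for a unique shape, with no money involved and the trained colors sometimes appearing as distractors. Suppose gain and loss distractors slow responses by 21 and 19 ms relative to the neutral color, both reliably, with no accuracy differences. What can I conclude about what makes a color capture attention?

The gain and loss colors slow search by 21 and 19 ms relative to a color that was also a trained target. Assuming equal exposure, that comparison accounts for simply having searched for a color. Counterbalancing handles differences in physical salience, and similar accuracy gives me no reason to suspect a speed-accuracy tradeoff.

It is tempting to say that good and bad associations both attract attention. That reading comes naturally when a cue announces an outcome the observer cannot influence. Here the outcome depends on performance, so I need to work out what attending actually earns.

On a gain trial, a correct, timely response yields 8 cents instead of nothing. On a loss trial, it costs 8 cents instead of 16. On a neutral trial, it changes nothing. Success is therefore worth exactly 8 cents for both monetary colors, and the 800 ms deadline makes rapid selection useful for each.

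If attention is reinforced by the benefit of responding well, I expect about equal capture by those colors. If it follows the significance of an outcome regardless of sign, I also expect capture by both. Students may well dislike the loss color, since it always costs them money, but these response times cannot show that dislike caused the slowing.

Removing the money at test shows that the bias persists without revealing how it was learned. Nor does the 2 ms difference help, because two reliable effects establish neither a difference nor equivalence.

I would write that colors for which successful responding previously improved the monetary outcome subsequently distract more than a trained color with no stakes, even when every outcome for that color was a loss. I would add that the matched incentive prevents attributing this to negative value itself or to a mechanism indifferent to valence. I am very sure of that limit, because it follows from the payoffs, while the learning mechanism remains undetermined.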